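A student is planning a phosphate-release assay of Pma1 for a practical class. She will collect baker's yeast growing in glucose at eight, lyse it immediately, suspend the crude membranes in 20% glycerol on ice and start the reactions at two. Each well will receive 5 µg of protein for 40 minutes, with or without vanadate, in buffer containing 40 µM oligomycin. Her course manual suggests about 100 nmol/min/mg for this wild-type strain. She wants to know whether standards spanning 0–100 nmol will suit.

**1. Most people would first multiply the listed activity by protein and time. What does that predict?**

The expected phosphate from Pma1 is 100 nmol/min/mg × 0.005 mg × 40 minutes, or 20 nmol. That lies comfortably within her standards.

**2. When would this forecast be much too high, and is hers?**

It fails when cells are starved of glucose and their membranes are stored frozen. Starvation removes around four fifths of the activity and storage around half, despite glycerol. Any vanadate response left may then come entirely from oligomycin-sensitive enzymes. Her cells go straight from glucose to lysis, however, and the membranes are used within hours without freezing. Neither loss applies, so she has no reason to discount the estimate for them.

**3. How should she proceed?**

She should run the assay as planned, with replicates and blanks lacking membranes. Her buffer already suppresses the oligomycin-sensitive background. She can therefore subtract the phosphate in vanadate wells from that in wells without vanadate, then divide by 0.005 mg and 40 minutes to obtain Pma1 activity.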